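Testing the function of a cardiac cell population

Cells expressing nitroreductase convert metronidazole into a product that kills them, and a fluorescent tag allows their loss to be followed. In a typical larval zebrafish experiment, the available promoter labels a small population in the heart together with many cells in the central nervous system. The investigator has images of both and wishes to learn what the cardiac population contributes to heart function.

The drug should be injected into the caudal vein. Immersion exposes both populations and leaves the source of any phenotype uncertain, whereas venous delivery can deplete the heart without measurably changing the retina.

Two objections are misleading. Averaging the dose over body volume predicts almost no ablation, but overlooks that the vein carries the bolus to the heart before it mixes. Penetration into nervous tissue seems to predict ablation there, but killing requires a sufficient dose. First-pass exposure may explain the selectivity, although it has not been measured.

Inject drug or matched vehicle between days 3 and 5, using the lowest exposure that works in a pilot. On day 6, subtract background and express reporter loss in heart and retina as 1 − treated mean / vehicle mean. Accept sparing only when the retinal confidence interval excludes unacceptable loss, and confirm the phenotype by controlled laser ablation.

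Experience is limited to one driver in young larvae. Other target organs, older fish and more sensitive enzymes require separate validation.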